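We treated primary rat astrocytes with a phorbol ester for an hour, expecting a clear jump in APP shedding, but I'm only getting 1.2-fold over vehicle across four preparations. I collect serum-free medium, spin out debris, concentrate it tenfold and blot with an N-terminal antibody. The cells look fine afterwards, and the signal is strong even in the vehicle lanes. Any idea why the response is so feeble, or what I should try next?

My best bet is that the blot is compressing a real response, since strong vehicle lanes after tenfold concentration suggest saturation. These are the causes I would consider, in order.

1. The signal is outside its linear range. Run twofold dilutions of your existing vehicle and treated concentrates, down to one sixteenth, with short exposures. If half-strength treated medium matches neat vehicle in the linear range, the rise is really twofold. You may be able to skip concentration, which also removes variable recovery.

2. Basal release is masking the response. If you add drug to medium that has already been conditioning, you count everything shed beforehand, and a medium change can itself provoke shedding. Wash gently twice, rest the cells in serum-free medium for an hour or two, then replace it with warm medium containing drug or vehicle. Collect at 15, 30 and 60 minutes, since the difference may be greatest early.

3. The antibody sees more than sAPPα. N-terminal antibodies also detect sAPPβ, which can fall as alpha cleavage rises, and some, including 22C11, recognise APLP2. Use an sAPPα antibody or ELISA validated for rat, bearing in mind that 6E10 recognises rodent APP poorly.

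4. The stimulus is weak. Phorbol esters deteriorate in aqueous solution and stick to plastic. Dilute a fresh DMSO stock of PMA just before use, and try 100 nM and 1 µM with matched DMSO at 0.1% or less. Phospho-MARCKS or phospho-ERK in lysates at 15 minutes will show whether the cells responded.

Do the dilution series first, as it needs no new cells. If the ratio stays at 1.2, run the time course with fresh PMA, adding wells pretreated for 30 minutes with 20 µM TAPI-1. A vehicle signal that barely falls suggests carryover, leakage or beta cleavage. Normalise loading to cell protein from each well.

If PKC responds and a linear sAPPα assay still shows little change, check your method on HEK293 cells. A good response there would suggest that your astrocytes simply have little extra APP available to shed.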